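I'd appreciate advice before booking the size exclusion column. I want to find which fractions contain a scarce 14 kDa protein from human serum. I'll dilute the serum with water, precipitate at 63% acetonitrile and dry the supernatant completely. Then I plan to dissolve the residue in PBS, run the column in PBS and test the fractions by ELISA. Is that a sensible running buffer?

Yes, PBS is fine here. It causes trouble when it is the diluent during acetonitrile precipitation: in serum diluted twentyfold, it makes small, scarce markers leave the supernatant at solvent levels where water would mostly keep them dissolved. Your protein meets PBS only after the acetonitrile has been removed, and buffered saline works for size exclusion at that stage. Equilibrate the column in PBS, dissolve the dried extract in the same buffer, spin out any particles and collect your fractions as planned.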